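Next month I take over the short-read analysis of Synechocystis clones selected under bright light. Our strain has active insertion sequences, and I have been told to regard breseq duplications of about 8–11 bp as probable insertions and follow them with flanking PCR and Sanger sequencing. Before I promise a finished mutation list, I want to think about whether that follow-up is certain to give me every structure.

It reveals the size and identity of inserts around a kilobase, but those of several kilobases may be only partly resolved. The table alone would give me less, since in Halobacterium such calls can stand for whole elements with only their duplicated targets shown. That behavior is untested in Synechocystis, though our active elements justify the same default. I will flag the new calls, amplify across each, compare bands with the reference lengths and sequence the products. I will promise a list in which any unresolved site stays marked as a probable insertion.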